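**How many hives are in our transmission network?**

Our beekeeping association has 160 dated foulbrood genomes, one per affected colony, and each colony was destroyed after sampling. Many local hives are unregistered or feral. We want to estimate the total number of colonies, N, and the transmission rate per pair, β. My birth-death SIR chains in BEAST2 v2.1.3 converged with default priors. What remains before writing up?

**Best answer**

Despite convergence, those settings can overstate N about fivefold and understate β about tenfold. Estimate both again using approximate Bayesian computation with a tree-shape kernel: propose parameters, simulate about ten trees pruned to 160 tips, and favor proposals whose trees, on average, resemble your dated tree in branching pattern and branch lengths. This usually gets much closer. Take removal and sampling rates from BEAST2, which handles them better. Reports of the bias are inconsistent, so try both methods on simulated alignments like yours, where you know the truth.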